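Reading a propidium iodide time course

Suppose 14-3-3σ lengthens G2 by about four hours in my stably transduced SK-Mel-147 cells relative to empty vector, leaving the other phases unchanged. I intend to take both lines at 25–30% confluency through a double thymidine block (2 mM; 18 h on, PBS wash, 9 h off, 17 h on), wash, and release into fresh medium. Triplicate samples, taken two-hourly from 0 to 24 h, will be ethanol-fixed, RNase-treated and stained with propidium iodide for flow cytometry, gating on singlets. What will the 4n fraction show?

Propidium iodide reports DNA content, so the 4n fraction includes both G2 and mitotic cells, and a longer G2 appears as a delayed departure from 4n. Reading that delay depends on the cells leaving the block as a reasonably coherent wave.

Could poor synchrony or stalling hide it? That would require most cells to escape the block or fail to restart, or the two lines to recover very differently. This is a standard schedule for proliferating, subconfluent cells. The nine-hour gap lets most cells clear S phase, the second block collects them near G1/S, and washing out thymidine readily reverses the arrest. Some stragglers are normal, but they lower and broaden the wave without erasing a four-hour shift. Both lines receive the same treatment and have the same S-phase length, and the 0–6 h histograms will show their starting positions and progress directly. There is no particular reason to expect failure here.

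The 4n fraction should therefore rise at about the same time in both lines, but stay high roughly four hours longer with 14-3-3σ. The following clock times are estimates. At release, most cells will be at or just above 2n. They will move through intermediate DNA contents over the next few hours and accumulate at 4n by about 6–8 h. Empty-vector cells will then divide, with 4n falling and 2n recovering at around 10–14 h. The 14-3-3σ cells will do so at around 14–18 h, giving a broader and probably somewhat higher peak.

The largest gap between the curves should come at about 12–14 h, when many controls have divided and most 14-3-3σ cells have not. It will narrow as the delayed cells return to G1 and synchrony fades. The signature of the longer G2 is a falling limb shifted later by about two sampling intervals.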